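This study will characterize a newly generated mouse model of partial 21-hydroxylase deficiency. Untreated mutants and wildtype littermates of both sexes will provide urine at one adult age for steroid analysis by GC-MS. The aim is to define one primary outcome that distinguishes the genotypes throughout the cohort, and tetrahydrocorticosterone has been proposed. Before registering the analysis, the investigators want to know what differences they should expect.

The cohort includes males, and the proposed outcome is a urinary corticosterone metabolite. In 20-week-old humanized R484Q mice, tetrahydrocorticosterone can be undetectable in wildtype males, which leaves no decrease to measure. A tetrahydroprogesterone with three additional hydroxyls rises in that model's mutants regardless of sex. Our model may behave similarly, although strain or age could change the best marker.

We will therefore pilot three or four animals per genotype and sex at the study age. Urine will be collected over 24 hours in metabolic cages, held at −80 °C and analysed in full scan. Creatinine-normalized signals will be compared within sex, with the hydroxylated metabolite as first candidate alongside pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. The last will be retained only for a sex whose wildtypes show it.

A conventional metabolite will become the primary outcome if it performs equally well and has an authentic standard. If only the candidate works, we will validate it in fresh animals and report its structure as tentative. If none works, we will examine other mutant-enriched peaks or use plasma progesterone. Registration will wait for this pilot.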